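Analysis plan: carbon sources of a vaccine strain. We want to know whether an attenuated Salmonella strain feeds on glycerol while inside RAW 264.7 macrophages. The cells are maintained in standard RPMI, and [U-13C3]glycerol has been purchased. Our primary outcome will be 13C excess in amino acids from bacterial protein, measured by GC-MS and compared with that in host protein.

Cells will grow with glucose until infection, then be washed into glucose-free RPMI containing 20 mM labelled glycerol and 2 mM glutamine. We will harvest after about six hours, because prolonged withdrawal can harm macrophages. Simply supplementing standard medium risks a false negative: in Listeria-infected J774A.1 cells, even 2.5 mM glucose can abolish host and bacterial labelling while cultures remain healthy. That evidence is narrow, so we will pilot our system with and without glucose, checking viability. If neither fraction is labelled, we will report the run as uninformative.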